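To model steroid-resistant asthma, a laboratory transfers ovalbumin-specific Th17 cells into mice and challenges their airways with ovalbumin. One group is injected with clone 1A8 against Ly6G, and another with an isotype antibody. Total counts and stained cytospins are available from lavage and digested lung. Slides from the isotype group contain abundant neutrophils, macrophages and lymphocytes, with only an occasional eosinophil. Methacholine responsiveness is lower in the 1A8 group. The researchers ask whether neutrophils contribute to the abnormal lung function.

Question 1. Under what conditions can this antibody give a misleading picture of neutrophil function, and are they met?

Answer. Trouble arises in eosinophil-rich inflammation, including many asthma models, where eosinophils can express Ly6G and be lost during treatment. Investigators must then count them and, if they have declined, compare the result with a depletion aimed at eosinophils. Here the challenged isotype animals show what the lungs contain without depletion, and eosinophils are rare in both compartments. There is no substantial population to lose, so the usual two-group design is adequate.

Question 2. What steps take the researchers from their samples to a result?

Answer. First, they should score the cytospins blind to treatment, recognizing neutrophils by their nuclear shape and pale cytoplasm. Ly6G staining would be unreliable because the injected antibody occupies its target.

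Second, they should multiply the neutrophil fraction by the total cell count for each sample. Percentages alone are distorted when a major population disappears.

Third, they should calculate percent loss as 100 × (1 − average neutrophil count after 1A8 / average count after isotype), separately for lavage and lung. This shows whether depletion reached the tissue of interest.

Fourth, they should compare the methacholine dose-response curves, allowing for repeated measurements within each mouse, and report the size of the difference with its uncertainty.

Question 3. What may they conclude if neutrophils are largely gone and responsiveness is clearly reduced?

Answer. They may write that the experiment supports a neutrophil contribution to airway hyperresponsiveness in this Th17 transfer model. They should include the differential counts so that readers can see the makeup of the infiltrate. Any remaining hyperresponsiveness could reflect surviving neutrophils or other mechanisms, so the claim should be limited to a contribution at the depletion achieved. It can go forward without an anti-CCR3 arm or an eosinophil-deficient strain.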